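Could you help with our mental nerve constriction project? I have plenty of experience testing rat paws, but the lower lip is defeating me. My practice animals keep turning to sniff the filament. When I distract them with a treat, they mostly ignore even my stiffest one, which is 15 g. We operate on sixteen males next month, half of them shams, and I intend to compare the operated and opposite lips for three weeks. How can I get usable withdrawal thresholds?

Readings like yours arise because an idle rat explores whatever nears its face, while an eating rat commonly needs about 16–32 g to withdraw. Keep the food and extend the forces to 40 g, using 1.6, 2, 4, 8, 15, 26, 33 and 40 g.

Allow around 12 days to teach continuous eating from your fingers in a reared posture, taking the biscuit away whenever a rat snatches. Then record three baselines. With ethical approval, fast them overnight and test in the home cage, skipping the first postoperative day.

Apply 8 g first, away from the midline, until it bends. Move down after a quick flinch and up after no response or curious sniffing. From six responses around threshold, calculate 10^(X + 0.20k) grams, with X the log10 final force and k from Dixon's table.

Please change your comparison as well. The opposite lip may grow much less responsive after surgery, imitating pain on the operated side. This is not widely replicated, so check each lip against its own starting value and your shams before interpreting any gap.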